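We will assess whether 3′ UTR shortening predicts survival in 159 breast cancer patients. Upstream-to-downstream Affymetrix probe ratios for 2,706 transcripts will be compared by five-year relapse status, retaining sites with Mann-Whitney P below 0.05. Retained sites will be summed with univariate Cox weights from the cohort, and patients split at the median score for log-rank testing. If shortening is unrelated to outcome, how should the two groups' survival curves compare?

I start by imagining that every probe ratio is unrelated to outcome. The ratios would still vary among patients through biology, RNA quality and hybridisation noise. Testing 2,706 of them at P below 0.05 would retain roughly 135 by chance, each because it happens to track relapse in these particular patients.

Next I ask what the score responds to. The Cox weights come from the same outcomes, so they orient each chance association towards higher scores in patients who relapsed. Summing makes those associations reinforce one another. The log-rank test then examines essentially the same information that built the score.

Could that bias be small enough to ignore? Each retained site has a correlation with relapse of roughly 0.16 or more, and I am combining over a hundred of them in only 159 people. Correlation among sites would reduce the effect, but they would have to be overwhelmingly redundant to make it negligible.

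I therefore expect the curves to separate, probably dramatically, with worse survival in the high-score group and a very small nominal P value, even though shortening predicts nothing. In new patients, the curves would overlap apart from sampling noise. I would freeze the sites, weights and cutoff and test them in an independent cohort. Failing that, I would repeat all selection and weighting within cross-validation folds, and assess significance by permuting outcomes and rerunning the entire procedure.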